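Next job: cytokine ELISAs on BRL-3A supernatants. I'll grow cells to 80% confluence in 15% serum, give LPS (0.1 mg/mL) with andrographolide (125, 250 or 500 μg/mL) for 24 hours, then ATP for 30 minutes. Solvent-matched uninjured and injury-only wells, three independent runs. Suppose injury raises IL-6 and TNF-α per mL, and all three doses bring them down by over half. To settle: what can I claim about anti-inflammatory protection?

Cytokine per mL depends on both how much each cell secretes and how many cells remain able to secrete. A fall indicates protection only if the treated wells hold about as many healthy cells as the injury-only wells.

The doses put that in serious doubt. With a molecular weight of about 350, andrographolide at 125, 250 and 500 μg/mL is roughly 0.36, 0.71 and 1.4 mM. It is a thiol-reactive electrophile that typically inhibits NF-κB at micromolar to tens of micromolar concentrations, and harms many cultured cells at tens to around a hundred micromolar over 24 hours. Binding to 15% serum will lower the free concentration, and limited solubility may cap it, but neither is likely to make these doses safe. Losing half the functioning cells early could explain the whole result, and losses of that size or greater are plausible. Solvent-matched wells cannot reveal this, because neither control contains the drug. Genuine NF-κB inhibition may occur as well, but these ELISAs cannot separate the two.

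The supportable claim is therefore only that treated wells contained less IL-6 and TNF-α, with cytotoxicity the likeliest major cause. Before the ELISAs, titrate from roughly 1 to 100 μM alongside the planned doses, with and without LPS/ATP, measuring viable cell counts and LDH release and checking for precipitate. Protection can be claimed if cytokines fall at doses that leave drug-only cells healthy and injured cells at least as viable as injury alone. Normalising largely dead wells to protein will not rescue the present doses.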